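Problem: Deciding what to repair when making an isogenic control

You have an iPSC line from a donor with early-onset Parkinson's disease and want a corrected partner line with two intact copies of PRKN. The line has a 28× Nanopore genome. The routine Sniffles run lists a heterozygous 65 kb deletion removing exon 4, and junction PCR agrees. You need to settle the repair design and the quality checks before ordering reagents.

Plot read depth across PRKN and a few megabases on each side before designing anything. The PCR confirms one deletion, but the genotype is still undetermined. Default Sniffles can miss a larger deletion on the other allele, which would remain in your corrected line. For deletions over 50 kb, version 2.2 rejects calls whose central-to-flanking depth exceeds about 0.66. A true heterozygote sits near 0.5, leaving little room for uneven coverage.

1. Widen the bins until normal regions are steady enough to reveal a 50% shift. Compute copy number as 2 × local depth / diploid baseline. One copy suggests a deletion, three a duplication and four a triplication.

2. Run Sniffles again with `--long-del-coverage 1.5 --long-dup-coverage 1.1` and compare outputs. This can restore a rejected deletion. The settings are permissive, so inspect depth and junction reads for each addition.

3. Evaluate large gains from depth or optical genome mapping. They can remain uncalled after both tuning and NGMLR realignment. Disregard overlapping calls whose ends do not match the depth steps.

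4. Phase any two variants. MLPA cannot do this, and it can make neighbouring exon deletions on opposite alleles look continuous. If reads do not link them, obtain optical maps at over 100× with a molecule N50 above 230 kb. Design the repair from sequencing breakpoints, since optical positions can be several kilobases off.

5. Proceed with a single repair only if the other exons have normal dosage and neither relaxed nor small-variant calling shows a credible second variant.

6. After editing, compare optical maps of the clones and parental cells to screen for balanced rearrangements, which depth and SNP arrays cannot reveal.

This advice rests on limited experience with one caller, with no established size cutoff or error rates. Try your own version on a line with known large variants.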